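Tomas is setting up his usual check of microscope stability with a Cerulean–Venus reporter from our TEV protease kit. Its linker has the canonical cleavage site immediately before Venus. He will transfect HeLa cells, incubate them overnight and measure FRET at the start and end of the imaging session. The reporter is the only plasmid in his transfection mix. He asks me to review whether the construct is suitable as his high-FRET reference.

Cleavage lowers a reporter's FRET only to the extent that donors are actually separated from acceptors. That becomes a problem when co-expressed TEV protease is expected to remove the signal in human cells: a canonical site just before the acceptor is only partly cut, and the remedy is FLAG directly after the P1′ glycine. Tomas, however, supplies no TEV protease, and HeLa cells make none. His reference is meant to stay intact, so how readily the site is cut has no bearing on it. He should use the existing construct and run his check as planned.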